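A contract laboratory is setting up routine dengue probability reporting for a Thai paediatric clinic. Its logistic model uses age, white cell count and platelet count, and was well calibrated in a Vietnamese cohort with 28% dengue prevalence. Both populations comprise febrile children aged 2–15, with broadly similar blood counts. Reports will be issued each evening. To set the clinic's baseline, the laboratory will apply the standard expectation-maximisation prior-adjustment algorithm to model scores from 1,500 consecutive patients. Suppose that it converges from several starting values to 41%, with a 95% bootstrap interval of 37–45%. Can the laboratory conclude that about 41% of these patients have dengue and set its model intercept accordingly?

The algorithm never sees a diagnosis. It finds the mixture of Vietnamese-style dengue and non-dengue patients that best explains the Thai scores. Its answer is a prevalence only if, within each diagnosis, the predictors behave the same way in both places.

Numerical trouble is not a concern, given convergence from several starts, and 1,500 consecutive patients limit both sampling error and selection. Good calibration in Vietnam is necessary too, but it does not show that this assumption transfers.

Consider how a child's score arises. The day of illness on which the child attends matters, because white cells and platelets fall over the first several days of dengue. The other causes of fever matter, because influenza, chikungunya and rickettsial infections can lower one or both counts. The sample then goes through local handling and a different analyser, where platelet clumping or a calibration offset can shift the result. Any of these can raise scores without adding a single dengue case, and the algorithm will attribute the rise to prevalence.

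Matching ages and broadly similar blood counts do not exclude this, since pooled counts say little about each diagnostic group, and the shift required is small. For illustration, if mean scores in dengue and non-dengue children differ by 0.3, a rise from 28% to 41% prevalence moves the overall mean score by only about 0.04. A modest difference in attendance or case mix could plausibly do the same. The bootstrap would repeat that bias in every resample, so its narrow interval offers no protection, and the new intercept would carry the error into every evening's reports.

So no, the laboratory cannot yet conclude that about 41% have dengue. The figure may be right, but the risk of systematic miscalibration is too large to set a clinical baseline from it. It should test a random sample of the clinic's patients, regardless of score, with an appropriate reference such as RT-PCR plus NS1, and recalibrate against those diagnoses. About 300 children would estimate prevalence to within roughly six percentage points.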